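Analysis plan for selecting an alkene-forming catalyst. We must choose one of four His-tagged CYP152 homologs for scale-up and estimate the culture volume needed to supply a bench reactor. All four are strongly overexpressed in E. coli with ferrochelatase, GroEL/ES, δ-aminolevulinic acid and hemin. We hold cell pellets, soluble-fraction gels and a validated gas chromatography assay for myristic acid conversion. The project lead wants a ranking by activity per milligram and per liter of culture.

Both rankings depend on heme occupancy. Supplemented cultures can leave roughly half of a CYP152 as inactive apoprotein, and the fraction varies between enzymes. Direct purification could therefore make a good catalyst look poor and inflate the culture requirement. We will load heme in the lysate before ranking.

**Preparation.** Cells will be lysed in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole at pH 8.0, then centrifuged. Nucleic acids will be removed with 0.1% (v/v) polyethylenimine and another spin.

**Critical treatment.** We will measure total protein in each supernatant, add 0.02 mg hemin per mg, and incubate for 16 hours. A lysate containing 600 mg protein will receive 12 mg. Following general practice, we will add hemin dropwise from a fresh solution in dilute NaOH, check the pH and mix gently at 4 °C away from light.

**Purification.** After precipitate is spun out, samples will go onto Ni-NTA, with a 50 mM imidazole wash and 250 mM elution. Desalting into 50 mM sodium phosphate and 300 mM NaCl, pH 7.5, will finish removing free hemin.

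**Measurements.** Occupancy will be moles of heme by pyridine hemochromagen divided by moles of enzyme by Bradford. Spectra should show maxima near 415-416, 536 and 571 nm. Since stray bound hemin inflates occupancy, we will also require a fatty acid-induced shift toward 390 nm and determine turnover per heme.

**Controls.** We anticipate a plateau around three-quarters occupancy and roughly 50% more holoenzyme, so no second loading is planned. These expectations rest on little evidence, and unchanged activity per heme is not established. An untreated aliquot of each homolog will be purified alongside to compare occupancy and total activity.

**Decision.** Both rankings will be reported with occupancy. Culture volume will equal the activity the reactor requires divided by the measured activity recovered per liter.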